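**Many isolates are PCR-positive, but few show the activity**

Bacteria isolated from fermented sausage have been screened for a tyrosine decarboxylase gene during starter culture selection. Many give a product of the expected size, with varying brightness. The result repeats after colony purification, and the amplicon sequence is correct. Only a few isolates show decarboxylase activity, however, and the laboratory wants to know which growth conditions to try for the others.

**Possible cause:** The inactive isolates may lack the gene. Endpoint PCR can detect template a thousand to millions of times less abundant than in a carrier. Purifying colonies does not reliably eliminate it, and its sequence will look correct.

**Action:** Establish gene abundance before investigating expression.

1. Assay equal amounts of DNA from early pure cultures by replicate qPCR, targeting the decarboxylase gene and a single-copy chromosomal reference. Add a proven carrier, a noncarrier and an extraction blank.
2. Confirm specific melting peaks, and read copy numbers from quantified standard curves.
3. Divide target copies by reference copies. Treat roughly 1 or more as support for carriage, and roughly 0.001 or less as trace template. Retest individual colonies when the value is intermediate.
4. Check that the level holds for about five passages.
5. Pursue growth conditions only for the carriers.

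**Cautions:** These boundaries are provisional. Verify typical and unclear isolates by searching their genome assemblies and raw reads, or simply sequence every positive if there are few. A low ratio cannot distinguish free DNA from rare carrier cells or laboratory contamination.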